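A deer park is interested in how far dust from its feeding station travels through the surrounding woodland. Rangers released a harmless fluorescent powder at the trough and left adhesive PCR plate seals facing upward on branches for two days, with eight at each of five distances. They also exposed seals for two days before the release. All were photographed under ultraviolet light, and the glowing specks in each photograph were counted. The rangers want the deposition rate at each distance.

A collector's signal depends both on what it retains and on how much of that catch the measurement can detect. We can build the calculation from those two stages.

1. Let F be the mean number of particles arriving per unit area per day. A surface of area A exposed for t days receives F × A × t particles.

2. Let r be the fraction retained and q the fraction of those detected. With background count B, the expected count is N = F × A × t × r × q + B.

3. Ask whether raising r lowers q. This can happen when airborne vertebrate DNA must be extracted and amplified. Plate seals then tend to produce off-target PCR bands, and dry cotton gauze with DNeasy Blood & Tissue is the better starting choice. The rangers, however, count specks directly in photographs. There is no extraction or PCR to go wrong, so the adhesive is useful and the usual calculation applies.

4. Estimate B from the mean count on the seals exposed before release, using the same photographed area. This accounts for lint and other specks that glow without being tracer.

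5. Rearrange to obtain the observed deposition rate, D = (N − B)/(A × t), which equals F × r × q. With A in square centimetres and t equal to two, D is in detected particles per square centimetre per day.

6. Calculate D for each seal and average the eight values at each distance. Their standard deviation divided by the square root of eight gives the standard error, provided the seals are independent and background uncertainty is small.

7. Divide each mean by the mean nearest the trough. With identical seals, consistent imaging and specks sparse enough to distinguish, r and q approximately cancel.

The rangers can report these rates and ratios from the seals they already have, for this powder under those two days' weather.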